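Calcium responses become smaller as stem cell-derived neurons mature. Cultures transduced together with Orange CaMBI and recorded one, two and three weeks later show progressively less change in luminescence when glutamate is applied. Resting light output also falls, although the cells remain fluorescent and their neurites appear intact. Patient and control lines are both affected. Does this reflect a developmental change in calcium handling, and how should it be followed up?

I would suspect the sensor first, because neuronal age is confounded with expression time. Overexpressed Orange CaMBI, at least the 110 variant, forms puncta, leaving cells fluorescent but barely luminescent and unresponsive.

Stagger transduction so that each age is recorded about four days afterwards, alongside cultures transduced at the start. With high AAV doses, day 5 may already be too late. Your neurons may differ, so check daily for puncta from day 3. Restored responses in freshly transduced three-week neurons would implicate prolonged expression. Meanwhile, check existing cultures for puncta at high magnification, record during furimazine addition to exclude rapid depletion, and finish with 5 µM ionomycin to test sensor function.

If you need longitudinal recordings, try three- to tenfold less virus or a weaker promoter. Only conclude that the change is developmental if it also appears with Fura-2 in untransduced sister cultures.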